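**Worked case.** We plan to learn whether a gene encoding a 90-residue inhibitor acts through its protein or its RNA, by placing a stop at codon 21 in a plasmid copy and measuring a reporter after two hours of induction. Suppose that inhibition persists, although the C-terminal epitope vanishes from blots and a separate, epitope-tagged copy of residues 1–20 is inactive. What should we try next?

The case against the leftover peptide rests wholly on a version with an altered end. Extra residues can remove interactions or supply new ones, so that version may behave unlike the original. In yeast rescue screens, for example, a short foreign tail can let a protein correct a defect that its normal form can't, by an unknown mechanism.

Here the suspected change is a loss. The nonsense allele makes a bare peptide, invisible on the blot, which may still inhibit. Turning straight to RNA experiments could mean pursuing the wrong molecule.

A remnant of about twenty residues can apparently retain full activity yet lose it to a small tag, though the evidence is limited to one protein. Moving the tag is no substitute for omitting it. Build a nearly identical transcript that yields no peptide, with a stop at codon 2 and no downstream in-frame starts. Assay it beside the exact codon-21 allele, wild type and empty vector. Continued inhibition would point to the RNA, whereas its loss would implicate the peptide and show that the codon-21 allele isn't null.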